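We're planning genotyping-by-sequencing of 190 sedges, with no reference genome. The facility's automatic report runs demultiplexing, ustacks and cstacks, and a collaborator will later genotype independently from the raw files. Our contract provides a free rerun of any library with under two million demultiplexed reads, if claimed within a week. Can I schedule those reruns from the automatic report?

It is sensible to hesitate when a decision about collecting more data rests on a pipeline that merges records. Anything dropped during merging can pass for something never measured. Indeed, cstacks can silently lose most shared tags, especially deeply sequenced ones, perhaps because errors make them look like repeats. Choosing reruns by shared-tag counts could then send your best libraries back to the sequencer.

However, that requires the deciding number to come from after the merge. Yours is the demultiplexed read count, which is fixed before either clustering program starts, and your collaborator won't inherit the catalogue. However many tags cstacks loses, the same libraries qualify. Use the report as it stands, list those below two million reads, and claim their reruns within the week.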